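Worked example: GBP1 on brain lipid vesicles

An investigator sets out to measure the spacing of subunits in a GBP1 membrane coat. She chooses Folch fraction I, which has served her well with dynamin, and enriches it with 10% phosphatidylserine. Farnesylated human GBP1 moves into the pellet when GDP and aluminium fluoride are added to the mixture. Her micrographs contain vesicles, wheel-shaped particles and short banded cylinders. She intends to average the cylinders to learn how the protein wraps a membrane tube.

Wheels and banded cylinders appear when activated GBP1 gathers its farnesyl groups inside a soluble polymer instead of inserting them into a bilayer. Lipid composition decides between these routes, and with Folch fraction I the polymer dominates. Adding 10% phosphatidylserine or 10% PI(4,5)P2 does not reverse the outcome. Her average would therefore probably describe an object with no membrane in it. The pellet offers no reassurance, because polymers sediment on their own.

The decisive correction is to change the lipid.

1. Make 100 nm liposomes from brain polar lipid extract. If Folch must be retained, include 25% cholesterol and run the polar extract in parallel.

2. Incubate 0.5 mg/ml liposomes and 10 µM protein in magnesium-containing buffer with 200 µM GDP, 300 µM AlCl3 and 10 mM NaF for 10–15 minutes at room temperature. GTP is unsuitable for stable coats.

3. Demonstrate membrane contact by FRET. Place Alexa Fluor 488 close to the C-terminus and 0.5% rhodamine-PE in the membrane. Record emission under 495 nm excitation before and after activation, subtracting the acceptor's directly excited contribution. Binding increases I590/(I590 + I520).

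4. Find the plateau by varying the protein concentration. Expect it near 10 µM for polar extract, and determine it afresh for other mixtures.

5. Negatively stain tenfold dilutions made with and without liposomes, and examine the open areas as carefully as the vesicles.

A polymer seen face-on is about 59 nm wide, with a dense hub and outer ring. Side views show layers about 8 nm apart. A true coat hugs the vesicle as a fringe about 28 nm deep, and should be accepted only with a matching FRET increase. Staining may alter these cryo-EM dimensions.

The lipid ranking is qualitative, and findings across laboratories are inconsistent. Confirm it for each new batch of extract.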